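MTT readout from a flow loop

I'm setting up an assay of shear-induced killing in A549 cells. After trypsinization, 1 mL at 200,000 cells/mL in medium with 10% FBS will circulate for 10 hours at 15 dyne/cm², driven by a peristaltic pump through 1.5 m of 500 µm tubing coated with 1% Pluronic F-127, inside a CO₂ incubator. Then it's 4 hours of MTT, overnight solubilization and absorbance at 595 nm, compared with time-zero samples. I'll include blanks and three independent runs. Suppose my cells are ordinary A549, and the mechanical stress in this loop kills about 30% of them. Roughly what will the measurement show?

Your tubing holds about 0.3 mL, and 15 dyne/cm² requires roughly 1.2 to 1.5 mL/min. The whole millilitre therefore turns over in under a minute, giving around 800 passes through the pump. That should keep the cells mixed, while Pluronic and wall shear discourage sticking.

The first thing to weigh is that these cells spend 10 hours detached, which your time-zero samples do not. To rival the mechanical effect, detachment would have to kill 20 to 30% of them in that time. A549 cells are fairly resistant to anoikis, and in 10% serum any substantial death usually takes a day or longer. I would expect a loss of only a few percent.

Growth and metabolism could also shift the signal. Attached A549 cells double in roughly 22 hours, which would add about 37% and nearly erase the killing. Freshly trypsinized cells held in suspension cycle much more slowly, however, so a gain of roughly 0 to 15% is more plausible. Suspension can also modestly lower MTT reduction per cell, which pushes the other way. Neither effect is likely to hide or mimic a 30% loss.

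Finally, I checked whether anything runs out. Your 200,000 cells will consume roughly 0.5 to 1 µmol of glucose out of at least 5 µmol available. A 100 µL aliquot contains about 20,000 cells, normally within the useful MTT range, although putting the entire millilitre into one small well would not be.

You should see a blank-corrected absorbance of about 70% of time zero, roughly 60 to 80%, mostly reflecting mechanical killing by the tubing and pump together. Start MTT on the time-zero aliquots immediately and handle the circulated ones identically. A static suspension in a Pluronic-coated vessel would measure the small detachment contribution, but I would not expect it to change the conclusion.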